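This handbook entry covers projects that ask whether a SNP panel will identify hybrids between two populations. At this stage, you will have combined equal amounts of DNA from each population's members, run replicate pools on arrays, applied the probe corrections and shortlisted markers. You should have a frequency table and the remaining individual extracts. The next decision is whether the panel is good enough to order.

1. Genotype the members of some pools individually, preferably avoiding calibration samples. Compare pooled and individual Fst against the same population, genome-wide and for the panel. Pools can exaggerate divergence despite an excellent r², and holdout pools inherit the error. Evidence on its size is limited, so measure it locally.

2. Set pooled zeros to ε and ones to 1 − ε, because apparently absent alleles may simply be rare. Begin with 0.025 and revise it using the missed alleles' true frequencies.

3. In each population with pooled data, replace every frequency f with the first Beta(kf, k(1 − f)) draw lying closer to the other population's value. Begin with k = 200. Unrestricted draws would add further noise.

4. Confirm that simulated parental panel Fst falls by at least the measured inflation, lowering k otherwise. Only then estimate power, since leftover inflation flatters the panel.

5. Rerun with populations unused in shortlisting, because selection bias is separate.

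6. Label the adjusted frequencies as conservative simulation inputs, because this heuristic has been assessed only on simulated hybrids.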